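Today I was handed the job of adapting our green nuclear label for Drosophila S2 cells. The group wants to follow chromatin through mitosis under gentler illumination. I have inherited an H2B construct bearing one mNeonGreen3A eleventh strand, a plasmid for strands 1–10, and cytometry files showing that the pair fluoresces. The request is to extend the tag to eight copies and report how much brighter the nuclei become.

My first impulse is to paste the working strand in eight times. But this strand repeats badly, probably because the copies gather into a hydrophobic clump that the large fragment cannot use. I see no reason why fly cells would prevent that.

I'll end every repeat at residue 13, since the barrel hardly needs the last aspartate and two methionines. Keeping the five-residue glycine-serine spacers, I'll build versions with one or two extra terminal aspartates, each with phenylalanine or tyrosine at position 12.

A lone strand has no neighbor to stick to, so I must compare eight-copy H2B fusions, including the unedited one. Each transcript will also encode a reference fluorophore. The large-fragment plasmid gets a separate marker and goes in at fourfold excess, with total DNA fixed.

Among marker-positive cells, I'll take the median green-to-reference ratio and report it against both the matching single tag and intact mNeonGreen3A. The clumping is only inferred, and I can't assume which edit wins in S2 cells. I'll also check the spectrum and search the brightest nuclei for aggregates.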